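Comparing vesicle sizes from NTA and DLS

Nanoparticle tracking analysis (NTA) counts particles, whereas dynamic light scattering (DLS) weights them by scattered intensity, so it seems natural to convert NTA distributions to intensity weighting before comparing them. For extruded phosphatidylcholine vesicles, conversion with a thin-shell scattering model does little to reconcile the means and usually worsens agreement in width. It leaves the relative variance (RV, variance divided by squared mean) below the DLS polydispersity index (PDI), typically by about 40%, so samples look more uniform than DLS indicates. Calling a sample monodisperse from its converted RV is unsafe, because polydisperse vesicles can fall below the conventional 0.1 cutoff.

Compare the unconverted distribution instead, which roughly halves the average gap between RV and PDI. As workable starting settings, record three 1 min DLS runs and fit them by cumulants, then record three 30 s NTA videos. Exclude short tracks, which broaden the distribution. Estimate the NTA distribution by iterative maximum likelihood, starting from a uniform distribution and stopping when chi-squared between the observed and predicted mean squared displacement histograms changes by less than 1%. This matches PDI better than converting tracks directly to sizes. It matches about as well as a lognormal fit, but assumes no shape. Compare the number-weighted mean with the DLS diameter, and RV with PDI.

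A likely explanation for the narrowing is that thin-shell weighting acts as a window that suppresses both tails. Alternatively, NTA may miss or undersize large vesicles, or multilamellar vesicles may violate the model, making the unconverted agreement partly coincidental. Either way, the comparison works as an empirical cross-check, though it does not establish the true width.

This behavior holds for vesicles in Tris/NaCl measured by 405 nm NTA and 658 nm DLS at 90°, and is clearest after freeze-thawing. Conversion can instead widen a broad distribution toward PDI, as with 400 nm extrusion without freeze-thawing. In very broad samples, expect NTA means well below DLS under either weighting. Other optics, other scattering models, solid particles and extracellular vesicles are untested, so assume neither that conversion helps nor that the same shortfall applies.

For a different system, calculate both RVs for several preparations and compare them with replicate PDI values. Keep number weighting when converted RV is consistently low and further away, and report both when it is as close or closer.

By default, cross-check vesicle DLS results against the mean and RV of the unconverted, number-weighted, iterative NTA distribution.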